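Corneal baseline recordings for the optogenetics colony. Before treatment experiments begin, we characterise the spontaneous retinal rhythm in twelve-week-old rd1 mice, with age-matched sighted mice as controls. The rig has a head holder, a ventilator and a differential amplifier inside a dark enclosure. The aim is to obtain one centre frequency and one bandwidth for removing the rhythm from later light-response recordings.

1. Give intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), adding 10% ketamine doses before an hour passes. Expect a 10-15 Hz peak about 5 Hz wide. Urethane lasts longer but shifts the peak to 7-8 Hz and narrows it to roughly 1 Hz, which misplaces the filter.
2. Omit benzodiazepines, because diazepam nearly abolishes the rhythm. Isoflurane and barbiturates are also suspect.
3. Let the mice breathe spontaneously, since breathing artefacts (1-3 Hz) lie well below the peak.
4. Fix the head and tape the whiskers to limit movement. Record in darkness at 0.1-500 Hz, sampling at 2 kHz.
5. Filter five-second epochs at 1-45 Hz, reject artefacts and average each eye's spectra to reduce noise.
6. Fit log power as aperiodic background plus Gaussians, so the slope cannot bias the peak. Full width at half maximum is 2.355 standard deviations.
7. Use the median centre, and widen the median width to cover differences between animals.
8. Exclude artefacts by confirming that controls lack the peak and that it follows neither breathing nor heartbeat.
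9. Keep the filter tunable, because the supporting evidence is sparse and lacks awake animals.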